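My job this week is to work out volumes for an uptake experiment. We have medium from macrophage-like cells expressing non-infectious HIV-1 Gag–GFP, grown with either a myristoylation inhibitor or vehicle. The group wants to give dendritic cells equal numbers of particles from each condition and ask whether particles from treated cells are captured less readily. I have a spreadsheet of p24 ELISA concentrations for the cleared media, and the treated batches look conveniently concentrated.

Matching p24 will not match particles. This inhibitor can raise total p24 while particles become undetectable, apparently because unassembled Gag leaves cells in soluble form. Poor capture could simply mean I added no particles. I will first pellet each batch through 20% sucrose at roughly 120,000 g for one hour at 4°C, blot equal proportions, and match inputs on pelleted Gag. If treated pellets are empty, and spiking with vehicle medium restores the band, I will tell the group that these batches cannot support the comparison.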